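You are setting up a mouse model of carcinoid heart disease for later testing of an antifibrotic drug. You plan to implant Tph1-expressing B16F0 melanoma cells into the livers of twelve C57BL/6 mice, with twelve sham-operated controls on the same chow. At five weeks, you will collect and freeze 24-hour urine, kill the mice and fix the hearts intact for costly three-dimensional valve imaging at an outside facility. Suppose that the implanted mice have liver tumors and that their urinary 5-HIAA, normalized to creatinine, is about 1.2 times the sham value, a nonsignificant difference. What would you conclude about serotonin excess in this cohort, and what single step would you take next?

We could easily read this as tumors that grew without making much serotonin. The cells might have silenced Tph1 over five weeks, and they also need cofactor and a decarboxylation step to turn tryptophan into serotonin. But that reading trusts urinary 5-HIAA to report a serotonin load in mice as well as it does in patients.

The best case against it is that mice can dispose of substantial serotonin by conjugation, particularly glucuronidation, which a 5-HIAA assay misses. A constant diversion would not rescue the model, because tripling production would still triple 5-HIAA. However, our extra serotonin would be released inside the liver, beside the conjugating enzymes, whereas baseline 5-HIAA comes from the gut, other tissues and possibly food. The two sources need not share a fate, so a real excess could add little to that background. Serotonin entering the hepatic veins could also reach the right heart before clearance.

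Other explanations help us less. Shared chow cannot easily create a group difference, though it could dilute one. Muscle wasting would tend to lower creatinine excretion and inflate our ratio, so it is unlikely to conceal an excess. Twelve mice per group could miss a modest rise, but hardly a consistent severalfold one, and degradation during collection should affect both groups similarly.

The mice are dead and no blood was banked, so platelet serotonin is unavailable. The fixed hearts will keep, and imaging them would not establish serotonin exposure. Our frozen urine, however, should still contain the products we have not measured.

We should call serotonin excess unproven but not excluded. Diversion into conjugates is a credible risk, though we cannot be sure it happened. Our next step, before paying for imaging, is to measure total serotonin, free plus glucuronide and sulfate conjugates, by LC-MS/MS in the stored urine from both groups.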